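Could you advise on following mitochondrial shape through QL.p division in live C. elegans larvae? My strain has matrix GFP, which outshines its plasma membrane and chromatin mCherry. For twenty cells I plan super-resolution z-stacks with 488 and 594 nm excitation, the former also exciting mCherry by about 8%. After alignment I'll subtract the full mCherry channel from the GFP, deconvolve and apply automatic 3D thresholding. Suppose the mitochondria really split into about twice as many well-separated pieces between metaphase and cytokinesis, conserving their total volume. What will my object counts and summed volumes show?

The step I would examine first is the subtraction. Your 8% describes excitation of mCherry, and little of its red emission should pass a green filter, so subtracting the whole channel overcorrects. That error need not cancel between stages, because chromatin moves and the furrow brings new membrane close to mitochondria. It could, in principle, trim or split objects more at cytokinesis.

To do so, however, mCherry would have to reach a substantial fraction of the GFP intensity in the same voxels. Your GFP is brighter, and the labels occupy different compartments, with overlap mostly confined to blurred edges. Subtraction should therefore mainly remove signal where there are no mitochondria, with slight trimming at contacts. Provided your detector settings preserve that brightness difference, it is unlikely to erase or bisect many objects. Processing a few stacks without subtraction would readily show its size.

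The other difference between stages is object size. Smaller pieces have more ends, and blur and thresholding treat ends differently from continuous tubules, so the volume bias will not cancel perfectly. Still, doubling the count adds only one cut per original object on average, while tubule width, which governs most of the bias, should stay similar. Your pieces are also well separated, so optical merging should be minor, and automatic thresholding will absorb modest bleaching.

You should see about twice as many objects at cytokinesis, counting both daughters together, with roughly unchanged summed volume and about half the mean volume per object. Trust these relative changes more than the absolute volumes.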